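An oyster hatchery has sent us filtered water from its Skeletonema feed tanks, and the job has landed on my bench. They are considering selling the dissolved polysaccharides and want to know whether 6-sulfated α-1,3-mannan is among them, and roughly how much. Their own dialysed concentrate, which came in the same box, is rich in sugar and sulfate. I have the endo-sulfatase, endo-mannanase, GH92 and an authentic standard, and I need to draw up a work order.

I should fractionate the tank water by anion exchange and only then digest it. The ready-made concentrate is tempting, but dialysis removes small molecules and leaves the polymer mixture intact. Such mixtures can silence perfectly good enzymes, possibly because other sulfated glycans bind them. Its high sugar content is no reassurance, and I could wrongly tell the hatchery that it has no product.

The first task is to bind 200 mL, scaling up if necessary, and step through increasing NaCl. Acid hydrolysis will show me the mannose-rich fractions. Washing at 1.35 M and collecting at 2.5 M is a sensible starting point, which I will adjust for this feed strain. I then desalt the pool. A measured portion of standard goes over the same resin, and I anticipate getting roughly 80% back.

The second task is digestion, in pH 7.5 buffer made of 10 mM MOPS, 0.5 M NaCl and sea salts as the calcium source. All three enzymes go in at 0.01–0.1 mg/mL, and one aliquot is left without them.

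The third is detection. What comes out is chiefly mannose-6-sulfate, so I will order PAHBAH reagent. Free mannose would be a fair measure only after further treatment with an exo-sulfatase. On a fluorophore-assisted gel, I should see a ladder after the two endo-enzymes and the sulfated monomer after GH92.

The fourth is arithmetic. I take off the undigested background, find the eluate mass from a digested-standard curve, and divide by (fractional recovery × volume of tank water).

The last is to test any negative by dosing both eluate and buffer with standard. If the eluate responds less, my report says "inconclusive" while I purify further. If they agree, it says that this specific mannan was not detected. The case for inhibition is still slender, so I will dose the hatchery's concentrate as well and see whether it occurs here.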